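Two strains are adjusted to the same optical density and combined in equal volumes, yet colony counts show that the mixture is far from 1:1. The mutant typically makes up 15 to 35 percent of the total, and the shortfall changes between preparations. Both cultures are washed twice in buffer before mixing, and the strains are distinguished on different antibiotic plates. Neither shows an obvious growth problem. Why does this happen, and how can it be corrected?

Most likely, the mutant gives fewer colonies per unit of optical density. OD measures light scattering, so longer, larger, chained or clumped cells can give the same reading with far fewer colony-forming units, while growth curves look normal. Dead cells contribute too, and their share varies with culture age.

The next possibility is loss during washing. A mutant may pellet loosely, stick to tubes or die in buffer, particularly if its envelope is affected. The third is poor recovery on its antibiotic, since stressed cells can fail to form colonies despite carrying the resistance marker. In that case the mixture may really be 1:1.

One experiment should separate these. Take each strain alone, measure OD before and after washing, and plate at both stages on plain and selective agar. Look at the same samples by phase contrast. Low CFU per OD on plain agar before washing points to shape, clumping or viability. A drop after washing implicates handling, and fewer colonies on selective than plain agar implicates the selection.

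For a shape or viability difference, harvest both strains at the same growth stage, ideally an OD600 of about 0.4 to 0.6. Calibrate CFU per OD over three preparations and mix accordingly. A mutant that consistently makes up 25 percent needs three times its present volume, but a fixed correction will only work once the variation is controlled.

For washing losses, wash once, gently, in medium or a buffer the mutant tolerates. Adjust the OD afterward and use the mixture promptly. For a selection problem, use the lowest antibiotic concentration that fully suppresses the other strain, or plate without antibiotic and patch 100 to 200 colonies. Swapping the markers will show whether the bias follows the marker.

Always plate the actual mixture, and for a competition divide the output ratio by that measured input ratio. A modest departure from 1:1 is then harmless, although cells injured by washing can still give a misleading fitness defect.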